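An embryologist injecting the BMP inhibitor Smad6 would reasonably expect a sea urchin embryo resembling one without BMP signalling, with ciliary band tissue expanding on one side. At slightly excessive doses, that identity spreads all round. A second signal, Nodal, is suppressed too, probably because it uses similar machinery.

A neuroscientist blocking N-type calcium channels would likewise expect less calcium in a dendrite. But those channels activate potassium channels that help end the voltage spike. With them blocked, the spike broadens and more calcium enters by other routes.

Both forecasts fail because they follow only one of the treatment's paths to the outcome.

**Problem**

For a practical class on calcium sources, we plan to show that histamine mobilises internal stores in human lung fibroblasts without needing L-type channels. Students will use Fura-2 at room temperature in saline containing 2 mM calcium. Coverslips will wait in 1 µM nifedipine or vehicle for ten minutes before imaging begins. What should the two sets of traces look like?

**Worked solution**

Predicting identical traces means forecasting from an inhibitor's name. Yet an inhibitor can change an outcome in which its target has no part, provided it affects something else that does.

L-type channels correspond to BMP or the N-type channels, and the fibroblast's other calcium-handling processes to Nodal or the spike. If the drug mobilises calcium during the wait, treated cells may start higher or respond less, and students would infer that histamine needs L-type channels. Unlike the dendrite, this system offers no confirmed second target to disable beforehand.

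The analogies cannot supply the direction. It is an empirical finding, on slender evidence, that 1 µM nifedipine alone can raise calcium in lung fibroblasts, so the traces may well differ. Have students first apply 50 mM KCl, replacing equimolar NaCl, then histamine. A response to histamine but not potassium would make L-type involvement unlikely, though showing release from stores also requires a histamine response in calcium-free saline. On fresh coverslips, have them record two untreated minutes and the entire ten-minute exposure to nifedipine or vehicle before adding histamine. If nifedipine raises calcium, drop it as the class's test of L-type involvement.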